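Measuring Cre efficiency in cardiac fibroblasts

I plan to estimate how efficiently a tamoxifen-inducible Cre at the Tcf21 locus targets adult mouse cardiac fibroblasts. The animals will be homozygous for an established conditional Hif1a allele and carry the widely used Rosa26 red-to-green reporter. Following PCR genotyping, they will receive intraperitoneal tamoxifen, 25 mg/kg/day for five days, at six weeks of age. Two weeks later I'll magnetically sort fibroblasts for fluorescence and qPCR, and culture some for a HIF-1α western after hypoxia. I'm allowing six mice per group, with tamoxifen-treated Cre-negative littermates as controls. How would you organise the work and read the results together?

Let's imagine that we finish with a wrong efficiency although the Cre-negative mice look perfect. One explanation would be damaged or inaccessible loxP sites, since those controls never ask the sites to recombine. But both alleles are established, Rosa26 is open, and Hif1a is expressed in fibroblasts. Two independent loci are unlikely to fail together, and failure of one would show as disagreement between our readouts.

The sort is a more plausible blind spot, because contaminating cells dilute every readout together. At 90% purity, a true efficiency of 80% reads as 72%. That is a modest error, and we can remove it from the fluorescence estimate by staining for PDGFRα and excluding CD31- and CD45-positive cells.

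We could also undercount by demanding loss of red fluorescence, since the existing protein lingers in slowly dividing cells. Two weeks is ample for green to appear, so we count every green cell as recombined, including double positives.

We can therefore go ahead as planned, processing Cre-positive mice alongside their littermates and splitting each heart's sorted cells three ways. Fresh cells go to flow cytometry, with the Cre-negative cells setting the green gate. A second portion goes to qPCR, with a primer inside the floxed exon so that a shortened transcript isn't counted as intact. The rest get brief culture, matched hypoxia and rapid lysis, because HIF-1α disappears within minutes of reoxygenation.

We then take the green fraction of fibroblasts as our targeting efficiency at this dose, with qPCR showing Hif1a deletion and the western confirming protein loss. For example, 70% green should accompany roughly 30% remaining intact transcript and a clearly weaker hypoxic band. If much more transcript remains, we test sorted green cells for the deleted allele. If only the western disagrees, we check whether the green fraction changed in culture.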